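Making planar bilayers with saturated phosphatidylserine

DPPS, a saturated phosphatidylserine, does not dissolve in n-decane, a finding that rests on bench experience rather than solubility measurements. This prevents the usual way of making planar bilayers for fusion pore recordings, which is to paint them from lipids dissolved in decane.

Substituting soluble, unsaturated DOPS is unsafe when chain packing matters, because the same headgroup does not ensure the same behavior. In cholesterol-free membranes, tightly packed DPPS largely prevents synaptotagmin-1 from penetrating and from stabilizing fusion pores in response to calcium. It does both with DOPS, whereas synaptotagmin-7 works with either lipid.

A workable way to keep DPPS is to start from water. Suspend 80:20 DOPC/DPPS, or DOPC/DOPS for controls, at 30 mM in pure water. Mix 5 µl with 1 µl of t-SNARE liposomes (about 400 µM lipid and 400 nM protein), which replaces separate t-SNARE delivery. Pipette the mixture over the aperture and dry the cup horizontally in a vacuum desiccator for 60 minutes.

Mount the cup immediately and add 25 mM HEPES, 10 mM KCl, pH 7.4, to the trans chamber. Press firmly on top of the cup to force buffer through the aperture and unplug it. Fill the cis chamber with 25 mM HEPES, 100 mM KCl, then reseal the aperture with a fine brush dipped in plain decane. Once the bilayer forms, exchange the cis buffer, add nanodiscs, and record in 0.5 mM BAPTA or 0.5 mM free calcium.

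Water and decane together may let DPPS enter the bilayer. Alternatively, decane may preferentially take up DOPC, leaving less DPPS than intended. In either case, report the ratio as that of the starting mixture.

The drying method works for DOPC/DPPS and DOPC/DOPS with syntaxin-1A/SNAP-25B, while conventional painting works for 80:20 DPhPC/DOPS. Drying is untested with other saturated lipids, cholesterol or other embedded proteins, so treat this recipe as a starting point there.

For a different mixture, try dissolving the dried lipids in decane at working concentration. Try painting if the solution stays clear at recording temperature, and start from water if it does not.

When studying chain packing, keep DPPS and make both the DPPS and DOPS bilayers by drying from water and resealing with decane.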